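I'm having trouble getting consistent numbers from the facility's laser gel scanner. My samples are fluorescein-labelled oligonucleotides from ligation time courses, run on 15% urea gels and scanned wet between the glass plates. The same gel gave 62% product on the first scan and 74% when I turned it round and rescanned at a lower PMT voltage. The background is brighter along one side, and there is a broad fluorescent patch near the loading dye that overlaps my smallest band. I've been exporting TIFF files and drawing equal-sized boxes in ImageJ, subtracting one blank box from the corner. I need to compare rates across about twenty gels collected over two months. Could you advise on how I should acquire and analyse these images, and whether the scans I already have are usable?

Your scans are probably usable if they are unsaturated and quantitative. The shift most likely reflects uneven background or saturation at the higher voltage. Check for clipped band peaks, and use the original 16-bit files, linearising any square-root-encoded .gel data.

Replace the corner blank with lane profiles and local baselines, then calculate product over product plus substrate within each lane. If your two scans now agree within a few points, reanalyse the rest likewise. Rerun samples whose bands are saturated or buried in the patch.

That patch is probably tracking dye, so load in dye-free formamide and EDTA, with dye in a spare lane. Use clean, low-fluorescence plates, a fixed orientation, the correct focal height and a PMT voltage keeping peaks below about 80% of maximum. Include one reference sample on every gel.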